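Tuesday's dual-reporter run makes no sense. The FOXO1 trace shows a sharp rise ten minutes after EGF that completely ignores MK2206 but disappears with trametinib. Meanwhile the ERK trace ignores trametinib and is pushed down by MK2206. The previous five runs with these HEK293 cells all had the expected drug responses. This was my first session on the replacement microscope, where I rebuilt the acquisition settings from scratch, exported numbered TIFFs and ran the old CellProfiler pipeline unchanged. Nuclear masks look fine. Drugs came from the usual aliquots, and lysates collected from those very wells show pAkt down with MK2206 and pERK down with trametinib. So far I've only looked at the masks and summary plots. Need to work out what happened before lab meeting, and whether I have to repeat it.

Your two reporter channels are almost certainly swapped, and you probably won't need to repeat the run. Each trace has the other's drug response, while the lysates show the drugs worked in the right wells. Most likely, the rebuilt settings changed the channel order and CellProfiler assigned the numbered TIFFs as before.

1. Compare Tuesday's excitation and emission settings for each channel number with an earlier run, using the original metadata or saved protocol. Trust the wavelengths over the channel names, since a preset could be mislabeled.
2. Check those against NamesAndTypes in CellProfiler. Good masks only show that the nuclear channel stayed in place.
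3. Open the raw images. After EGF, the real FOXO1 reporter should stay nuclear with MK2206, and the real ERK reporter should stay inactive with trametinib.
4. Correct the assignments in a copy of the pipeline and rerun it. Relabeling the plots could leave channel-specific corrections applied to the wrong images.

If the order matches the old runs, image cells expressing each reporter alone with Tuesday's settings to see what each channel really collects. You'd only need to repeat if that reveals wrong filters or serious bleed-through, or the images are saturated.

For lab meeting, show the channel mapping and corrected traces beside the previous five runs. Then add channel names to your exported filenames and match on those.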